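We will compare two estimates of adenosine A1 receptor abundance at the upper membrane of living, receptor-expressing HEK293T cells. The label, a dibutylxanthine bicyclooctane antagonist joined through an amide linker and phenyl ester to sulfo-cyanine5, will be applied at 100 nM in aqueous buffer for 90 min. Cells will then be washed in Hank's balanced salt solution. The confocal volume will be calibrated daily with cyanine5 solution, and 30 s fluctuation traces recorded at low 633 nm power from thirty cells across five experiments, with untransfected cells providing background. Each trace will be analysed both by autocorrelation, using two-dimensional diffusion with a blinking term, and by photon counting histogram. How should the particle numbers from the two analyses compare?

Let's follow one receptor. During the 90 minutes it binds the probe, attacks the phenyl ester and acquires the dye covalently, so washing removes the antagonist while the label stays. It has met no agonist and should mostly remain at the surface, crossing our beam in roughly tens to hundreds of milliseconds.

During that crossing its dye might bleach. Low power limits this, and because we analyse the same photons twice, any loss affects both estimates similarly.

The dye also blinks, mainly over microseconds to tens of microseconds. Our autocorrelation fits that separately, whereas very short histogram bins would treat it as extra variance and lower the particle number. With bins of roughly 0.1 to 1 ms, we average out most blinking while the receptor barely moves.

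We also need the same geometry in both fits. The receptor moves in a plane, and a three-dimensional histogram model can introduce a fixed scale difference, about 1.4-fold from the Gaussian shape factors.

With matching conventions, we should get closely agreeing particle numbers that track each other across cells, since both essentially derive from the squared mean intensity divided by its excess variance. Both count mobile, labelled particles, so agreement does not establish the total receptor number.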